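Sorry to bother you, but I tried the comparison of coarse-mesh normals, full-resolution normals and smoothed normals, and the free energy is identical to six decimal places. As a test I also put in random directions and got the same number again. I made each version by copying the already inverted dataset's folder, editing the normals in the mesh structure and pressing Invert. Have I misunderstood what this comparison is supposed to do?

You've understood the comparison, and random directions were exactly the right test. They show that your edited normals aren't reaching the inversion, almost certainly because it is reusing the lead fields copied with the folder.

Assuming this is SPM, those live in an SPMgainmatrix file named in D.inv{val}.gainmat. Orientations are built into that matrix, and pressing Invert normally just reloads it. For each version, starting with the random one:

- Load the copy and check that D.fullfile points to the new folder.
- Delete that copy's gain matrix file, remove the gainmat field and old inversion results, and save.
- Run any coregistration or forward model steps before inserting your normals, since those steps can overwrite edits.
- Save, reload the dataset in the interface and invert, checking that lead fields are actually computed.

Then compare the new gain matrix with the original. If they are still identical, the code is ignoring the field you edited, probably by recalculating normals from the vertices and faces. Put a breakpoint in spm_eeg_lgainmat to see which normals it uses, and supply yours there in a local copy of the function.

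Alternatively, compute the three-component lead field once, multiply each vertex's three columns by its unit normal, and save the result as that version's gain matrix. The normals must be in the same coordinate frame as the lead fields.

For the real comparison, keep the channels, time window, priors and any random patch locations the same. Also use the same spatial and temporal modes throughout. SPM can derive its spatial projection from the lead fields, and free energies are only comparable when they describe the same reduced data.

Random normals should now give a different, usually clearly lower, free energy. The three sensible versions may still be close, and I'd treat differences below about 3 as inconclusive. On a white surface of around 30,000 vertices, expect little gain from full-resolution or smoothed normals, because the directions change too little for MEG to resolve. If you have clean evoked data with little head movement, add a version using link vectors, which join corresponding white and pial vertices. These change the directions more and are likelier to improve the fit, provided you keep the same vertices on both surfaces when decimating.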